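Opposite changes can hide inside a single number. A drug meant to block DNA uptake by a few rare cells can raise the DNA measured in the whole culture. It probably makes the other cells leaky, and their gain swamps any inhibition.

Similarly, honey bees can spend equal time under ultraviolet and green lamps although most visit green first. Ultraviolet probably keeps its fewer visitors longer, so two real biases add up to apparent indifference. Both measurements merge effects that pull against each other.

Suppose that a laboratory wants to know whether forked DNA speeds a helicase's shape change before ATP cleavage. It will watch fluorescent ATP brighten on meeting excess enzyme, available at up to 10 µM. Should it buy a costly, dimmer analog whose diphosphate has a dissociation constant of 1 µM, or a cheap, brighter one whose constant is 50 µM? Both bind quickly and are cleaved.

The glow is another net figure. The shape change adds light, while diphosphate leaving after cleavage removes it, much as fewer visits offset longer stays. A real movement could seem absent on every DNA tested. Unlike the bees' biases, these effects can share one time course, so the loss is best prevented.

Buy the first analog. Its constant lies well below the enzyme concentration, keeping about 91% of product bound, against 17%. Use 10 µM enzyme, at most 2 µM nucleotide, and saturating DNA. If brightening and cleavage run at the same rate, repeat with slowly cleaved ATPγS bearing that label. Slow brightening without appreciable cleavage would suggest that the movement comes first.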